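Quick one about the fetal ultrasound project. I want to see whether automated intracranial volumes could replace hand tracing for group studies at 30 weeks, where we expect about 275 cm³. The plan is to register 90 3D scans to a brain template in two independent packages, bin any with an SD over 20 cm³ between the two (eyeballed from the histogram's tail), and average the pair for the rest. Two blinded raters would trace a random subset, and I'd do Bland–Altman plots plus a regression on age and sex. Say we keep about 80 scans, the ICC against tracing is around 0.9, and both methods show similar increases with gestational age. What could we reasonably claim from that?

I first wonder what agreement between the packages buys us. They share the scans and template, so averaging reduces their separate noise but leaves any common boundary error. A constant offset would cancel in a group difference, whereas pulling volumes towards the template would shrink that difference. Hand tracing provides a useful check because it doesn't use the template. Severe compression seems unlikely with an ICC near 0.9 and similar age slopes, and modest compression should appear as a Bland–Altman trend.

Then I ask how the retained scans differ from the originals. An SD of 20 cm³ between two values means a gap of about 28 cm³, roughly 10% of the expected volume, so the filter removes gross failures. Losing about ten scans is unlikely to distort a comparison much unless they cluster by sex or head size, which is easy to check. The eyeballed cutoff does need fixing before use on new data, and the agreement applies only to scans that pass it.

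I think we could reasonably claim that the automated pipeline, including its quality filter, is a workable substitute for tracing in group studies of similar 30-week scans, with about 89% usable, good agreement and comparable age trends. I would report the absolute-agreement ICC, bias and limits of agreement beside the agreement between raters, and use the regression to show whether method differences depend on sex. I wouldn't extend the claim to individual clinical measurements, abnormal heads or other ages, or mix traced and automated volumes without checking for an offset.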